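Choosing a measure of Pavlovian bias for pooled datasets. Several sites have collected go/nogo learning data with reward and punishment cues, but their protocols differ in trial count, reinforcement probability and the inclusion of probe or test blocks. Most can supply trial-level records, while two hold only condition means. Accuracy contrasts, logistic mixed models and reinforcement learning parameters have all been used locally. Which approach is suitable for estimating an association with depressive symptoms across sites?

Use a simple accuracy contrast as the primary measure, estimate its association with symptoms within each site, and combine the estimates by random-effects meta-analysis. For each participant, subtract mean accuracy on go-to-avoid and nogo-to-win from mean accuracy on go-to-win and nogo-to-avoid. The two sites with condition means can contribute, provided these are per participant and linked to symptom scores.

Score the trial-level data centrally, using only trials with feedback. Probe or test blocks without it can give a larger bias, because pressing falls mainly for loss cues. Ask the other two sites what their means include, and if they mix block types, check the pooled result without them. Apply common exclusions, but avoid learning criteria that remove the most biased participants.

At each site, regress the standardised contrast on standardised symptoms, adjusting for age and sex. Pool using REML with Hartung-Knapp intervals. Report each site's symptom spread and, where possible, split-half reliability, because restricted ranges and short tasks weaken associations. As sensitivity checks, adjust for overall accuracy, truncate to a common trial count and omit each site in turn.

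A logistic mixed model is the best secondary analysis, and would be the first choice if every site had trial records, because it handles ceilings and unequal trial counts better. Predict go responses from valence, required action, symptoms and their interactions, with learning terms and participant random intercepts and slopes. The valence by symptom term tests your hypothesis.

Hierarchical reinforcement learning models are preferable for separating Pavlovian bias from learning rate or outcome sensitivity, but first check parameter recovery under each protocol. When comparing methods, rerun the contrast on the same sites, so that a change of sample is not mistaken for an effect of the measure.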